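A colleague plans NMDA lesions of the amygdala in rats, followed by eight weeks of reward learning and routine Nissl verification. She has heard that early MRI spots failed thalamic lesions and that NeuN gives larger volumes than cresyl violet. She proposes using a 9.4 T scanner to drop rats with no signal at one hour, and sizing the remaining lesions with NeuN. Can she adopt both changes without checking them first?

She can start using NeuN, but scan-based exclusions must wait. In midline thalamus at 7 T, one-hour T2 brightness distinguishes successes from failures while inflating size severalfold, and low-magnification cresyl violet gives roughly half the NeuN volume. Laboratories' findings are mixed, however, and with her target and magnet the signal could emerge later. She should scan several NMDA and vehicle rats at one and 24 hours, trace adjacent sections blind with each stain, and confirm her cutoff in another batch. Until then, she should keep every rat.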